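A short tether holds the RNA library in Capture-SELEX, which finds molecular switches by collecting whatever a chemical releases. RNAs that fold over their docking site wash away beforehand, even if they are excellent switches.

The first nCounter human microRNA panel can miss miR-124, for unknown reasons, even in induced neurons where it dominates. Every other microRNA's share then swells, and the wrong one ranks first.

In both, ease of recovery masquerades as merit or abundance.

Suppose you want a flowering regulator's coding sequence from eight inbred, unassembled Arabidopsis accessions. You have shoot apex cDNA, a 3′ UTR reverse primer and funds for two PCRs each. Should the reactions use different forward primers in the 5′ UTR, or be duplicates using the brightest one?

Here too, one selective step precedes the count, so repeating it repeats its omissions.

| Role | Switches | Panel | Cloning |
|---|---|---|---|
| Filter | Tether | Assay | Primer pair |
| Loser | Folded RNA | miR-124 | Poorly amplified transcript |

Duplicates could therefore agree on a minor form. Even in inbred plants, duplicated first exons with different 5′ UTRs can amplify so unequally that the primer decides the majority.

Use two non-overlapping forward primers on every accession, one near the start codon and one farther upstream. Tally about twelve clones from each separately. If they disagree, sequence the genomic locus, including upstream DNA, and assign each form to a copy before choosing.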